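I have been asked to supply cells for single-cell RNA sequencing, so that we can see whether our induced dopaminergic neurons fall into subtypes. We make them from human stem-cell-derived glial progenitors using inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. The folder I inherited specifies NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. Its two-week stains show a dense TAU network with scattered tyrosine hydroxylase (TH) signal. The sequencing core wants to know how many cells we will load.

To find subtypes I need many dopaminergic cells, and that TAU network only tells me I have neurons. If I simply load more, I will spend most of the reads on cells outside the question.

The medium is my biggest lever. This recipe is also used for fibroblasts, which benefit from CHIR99021, but in glial progenitors that compound lowers TH efficiency, even as an early pulse. NDiff227 is a poor base for them too. Changing the base and dropping the cocktail should gain me about an order of magnitude. Perhaps glia need less help because they are developmentally nearer to neurons, though that is untested.

The day after transduction, I will add 2 µg/mL doxycycline in glial medium and keep it present from then on. On day 3, I will move to Neurobasal with B27, adding the customary 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP. CHIR99021, SB431542, LDN193189, Noggin and valproate all stay out.

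The evidence is thin on which of the better media comes first, and our line is unchecked. Using independent batches, I will cross NDiff227, B27/Neurobasal and N2/DMEM/Neurobasal with the full cocktail, the cocktail lacking CHIR99021, and no cocktail. On day 14, I will choose by TH-positive cells per well and by TH-positive cells divided by TAU-positive neurons. TAU by itself will probably look similar everywhere.

Next I will confirm identity with DDC and measure potassium-evoked dopamine release around day 21. I won't label the cells mature, since they may lack pacemaker firing even at five weeks.

I also need Ki67 and GFAP stains, because leftover glia divide more in the simpler medium. I should expect glial clusters, and a stronger pooled glial signal need not mean worse neurons. Once I know the TH-positive share of all cells, I can give the core its number.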